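Living material remembers how it was fed, even after you put it into standard conditions. Take visceral fat from a fed rat around midday, and the hormone angiotensin II turns down its lipoprotein lipase gene in culture. Fast the donor, and the same treatment seems to do nothing, probably because a relay protein has dwindled. The outcome was shaped before the experiment officially began.

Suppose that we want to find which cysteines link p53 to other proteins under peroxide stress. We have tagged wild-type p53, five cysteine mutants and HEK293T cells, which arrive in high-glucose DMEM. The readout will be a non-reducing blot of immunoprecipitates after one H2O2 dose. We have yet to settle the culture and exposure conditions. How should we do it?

That open choice includes the cells' diet, whose effects can persist into any short test. Our stock flask is the donor animal, and peroxide is the hormone. But you couldn't guess the direction from the rat, because here generous feeding hides the response, probably by supplying NADPH for disulfide reduction. In the medium they arrived in, even wild-type cells would give almost nothing, leaving no signal for a mutation to abolish.

So grow every transfection in DMEM with 1 g/L glucose, and deliver the peroxide in it too. A last-minute change to PBS is no substitute. Start with wild type, trying overnight and several days of adaptation beside untreated and 200 µM diamide controls. Once you get clear, reducible bands, use that schedule for all five mutants.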